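Whenever the desired cells reproduce more slowly than their companions, propagation dilutes them. Gene editing offers an example. After an editor is delivered with polyethylenimine, the share of edited cells can shrink although the edit is permanent and harmless. Those cells probably absorbed the most toxic reagent and fell behind. What remains after growth reflects fitness as well as initial success.

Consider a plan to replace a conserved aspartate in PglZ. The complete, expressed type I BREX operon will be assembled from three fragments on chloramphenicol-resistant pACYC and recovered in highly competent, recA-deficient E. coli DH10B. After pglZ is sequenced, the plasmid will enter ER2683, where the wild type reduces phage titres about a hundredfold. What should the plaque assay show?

The assembly products must found colonies while expressing their cargo, and if that cargo is harmful, faulty products have the advantage. Bacteria with intact operons stand where the edited cells stood, and those with damaged operons replace them. Protection would then be reduced or absent whether or not the aspartate matters, inviting a false claim that it is required. Because the suspected burden comes from the cargo in a particular host, milder delivery would not remove it.

For this operon, DH10B does yield inactivated clones, despite its recA deficiency, while ER2683 yields correct ones. Host intolerance is the probable cause, and other operons may favour other strains. Transform the assembly directly into ER2683 and select on 25 µg/mL chloramphenicol. Sequence whole plasmids from several colonies, because damage can lie far from pglZ. Then compare a verified mutant with the wild type, empty vector and a pglZ deletion in at least three biological replicates.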